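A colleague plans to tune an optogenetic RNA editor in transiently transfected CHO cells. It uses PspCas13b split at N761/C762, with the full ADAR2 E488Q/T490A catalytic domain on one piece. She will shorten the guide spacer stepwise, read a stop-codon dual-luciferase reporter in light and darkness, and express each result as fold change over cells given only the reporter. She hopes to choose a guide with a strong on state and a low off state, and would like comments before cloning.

The plan varies the guide before establishing that the guide is responsible for the dark signal. Transiently overexpressed E488Q/T490A restores some stop-codon reporter signal with no guide at all, and does not even need Cas13. The deaminase is active whether the light is on or off. If it supplies most of her background, the entire spacer series will leave that background in place.

The most valuable addition is therefore the deaminase-bearing piece with reporter and no guide. She should run it beside the reporter alone and the complete editor in darkness and light, and also test both the piece and the complete editor with targeting and non-targeting guides. Deaminase expression should be comparable throughout. She should normalize to the second luciferase on the reporter plasmid and confirm editing by sequencing RT-PCR products.

Her baseline also needs changing. Induction should be judged against the complete editor in darkness, because fold change over reporter-only cells can look impressive even when the editor leaks heavily.

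Should the guide-free piece approach the dark signal, she should compare deaminase variants in both lighting conditions. Quieter variants give less induced signal too, so she cannot count on an improved ratio. Reducing deaminase expression is a reasonable experiment whose benefit remains unestablished.

Should the leak need the targeting guide, she should check whether it survives without the partner piece. Survival implicates the guide. Loss implicates reassembly, in which case N351/C350 is worth comparing, as it gives less background than her present split.

Even if the guide is implicated, she should retain long spacers. Shortening is not known to reduce leak, and on one target a 50-nucleotide spacer with a mismatch distance of 40 outperforms 30-nucleotide designs.

I recommend deferring the cloning until the controls are read. If the no-guide condition reproduces most of the leak, she should start with the deaminase and accept only changes that preserve enough induced editing.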